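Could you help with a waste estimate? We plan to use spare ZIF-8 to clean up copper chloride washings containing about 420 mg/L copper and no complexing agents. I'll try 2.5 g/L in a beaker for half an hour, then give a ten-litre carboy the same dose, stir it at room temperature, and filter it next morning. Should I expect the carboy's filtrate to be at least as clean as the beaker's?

With laboratory waste, most people would first ask about ligands keeping the metal dissolved, but yours has none.

Look instead at the fact that a short trial is standing in for a long soak, with a material that may not survive the soak unchanged. We expect extra time to help because we picture a fixed set of sites gradually filling. When the solid itself is being rebuilt, sites can vanish and their contents return to the water.

Your beaker will show what fairly fresh ZIF-8 holds, while the carboy may show what its transformation product holds. The trial could therefore promise cleaner water than you get, and you might send the filtrate to the wrong waste stream.

Copper uptake by ZIF-8 can overshoot even when the sorbent is in excess, probably because the metal is loosely held and the framework breaks down. Near your conditions, uptake can fall by a fifth to a quarter from its half-hour value. Since little copper remains dissolved at the peak, that can more than double the residual concentration. Not every laboratory finds this, so test it on your washings.

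Keep three beakers going overnight. Filter small samples immediately at 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours, and plot dissolved copper against time. A rise after the minimum, larger than the differences between beakers, means copper is coming back. Predict the carboy from the late readings once they agree, and assay its actual filtrate before deciding where it goes.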